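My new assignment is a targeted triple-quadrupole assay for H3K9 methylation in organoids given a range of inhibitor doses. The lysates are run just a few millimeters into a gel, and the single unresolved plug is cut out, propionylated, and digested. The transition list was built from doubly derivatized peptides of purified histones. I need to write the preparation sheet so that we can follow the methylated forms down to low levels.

Those transitions see only peptides carrying the N-terminal phenyl isocyanate (PIC) label. Anything unlabeled will just look like poor sensitivity. A plug is still gel, so I expect the solution recipe of 1% PIC for an hour to leave part of my analyte unreacted, whichever instrument reads it. Extending that hour is not an established fix by itself.

The key line on my sheet will read: **"In the fume hood, add 3 µl of fresh 5% (v/v) PIC in acetonitrile to 10 µl of buffered peptides, then incubate for 90 minutes at 37 °C."** That works out to 92 × 5 × 3 ÷ 13, or about 105 mM, which I will preserve if volumes change.

To get those 10 µl, I will use acid-free extractions in 50% and 100% acetonitrile, concentrate below 3 µl, restore to 9 µl with water, and buffer with 1 µl of 1 M triethylammonium bicarbonate. The reaction ends with 8 µl of 1% trifluoroacetic acid, dilution, and desalting.

Support for the recipe comes from a single laboratory. I will therefore add transitions for unlabeled counterparts and compare the labeled share of signal under both recipes on expendable plugs.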